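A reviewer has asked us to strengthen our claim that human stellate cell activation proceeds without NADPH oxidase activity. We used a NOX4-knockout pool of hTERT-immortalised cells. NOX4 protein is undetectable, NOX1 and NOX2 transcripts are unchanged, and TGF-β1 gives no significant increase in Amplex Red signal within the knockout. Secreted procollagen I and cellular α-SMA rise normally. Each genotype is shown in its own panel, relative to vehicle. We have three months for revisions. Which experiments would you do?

I would first test whether your cells actually lack oxidase activity. NOX4 knockouts can stop raising H₂O₂ after TGF-β while their basal production exceeds that of controls, with NOX1 supplying it. Separately normalised panels cannot reveal this.

Begin with the experiment that matters most. Put both genotypes on one plate, with vehicle or 2 ng/mL TGF-β1 for 24 hours, and include peroxide standards in the Amplex Red assay. Report H₂O₂ / (mg protein × hours of collection) in a single panel. Uniformly low knockout values would support your interpretation, but uniformly high ones would point to another source.

Next, extend your qPCR to every NOX and DUOX isoform, plus CYBA, NOXO1, NOXA1, RAC1 and the NOX2 partners, and verify differences by immunoblot. Watch CYBA's product, p22phox, which NOX1–4 share. It can increase strongly while NOX1 expression holds steady, so do not dismiss any detectable isoform.

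If output is high, add diphenyleneiodonium to the knockout, starting around 2.5 µM. Assay peroxide after 24 hours and activation markers after 48. Suppression of both suggests another oxidase, provided the cells remain viable. Because the drug inhibits other flavoproteins too, follow it with siRNA against your candidate in the knockout, and require both readouts to decline. Do not spend your revision period on a stable double knockout, which may prove impossible to recover.

Finish by silencing NOX4, the candidate and both together in unedited cells and an independent line. If only the combination prevents activation and the earlier tests agree, change your conclusion to redundancy. Meanwhile, claim only that NOX4 deletion did not suffice to prevent activation.

The literature is inconsistent and support for the elevated baseline is limited, so let these measurements decide for your line. Describe any p22phox increase as an association unless returning it to control levels reduces output.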